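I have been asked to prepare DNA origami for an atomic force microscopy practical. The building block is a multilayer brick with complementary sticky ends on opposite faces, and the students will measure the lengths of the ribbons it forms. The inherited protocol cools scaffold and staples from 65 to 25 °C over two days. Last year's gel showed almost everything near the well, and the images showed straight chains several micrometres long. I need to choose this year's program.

Most people would simply rerun the two-day ramp, and I think they would be right.

I would question it if I needed separate bricks. Even multilayer origami can finish folding in a few hours within a narrow window, and further warm time seems mainly to let finished objects associate. For clean monomers, I would follow light scattering during stepwise cooling, dwell only where the signal rose, and then chill quickly.

But these bricks carry sticky ends, and ribbons are the product. The hours after folding give the ends time to meet and let poor contacts come apart and reform. Cutting those hours could leave the class with shorter chains. Material near the well is also what I expect from micrometre-long objects, and last year's images show that it consisted of orderly ribbons.

So I will keep the program and the buffer unchanged. I will pipette gently to avoid breaking the chains, deposit a test sample on mica, and check length and straightness before the practical begins.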